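A splicing-dead control is supposed to show how dark cells are when a fluorescent reporter cannot be assembled. Altering just one key base at the intron's start often fails to achieve this. Favourable surrounding sequence probably rescues some splicing, and with many reporter copies per cell, some is enough.

Darkness is supposed to provide an equally clean blank for a light-triggered RNA editor. But its plentiful, hyperactive enzyme edits RNA even without being guided there, so the blank gives a signal. Each design lowers an activity without removing it, in a setting that makes much of the remainder.

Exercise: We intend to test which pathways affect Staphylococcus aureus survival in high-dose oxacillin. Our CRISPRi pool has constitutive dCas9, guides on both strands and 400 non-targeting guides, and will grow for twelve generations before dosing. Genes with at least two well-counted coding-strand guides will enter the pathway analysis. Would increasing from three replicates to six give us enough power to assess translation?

Solution: The entry rule treats template-strand guides as blanks. They correspond to the altered intron and the editor in darkness, since they still do a fraction of the job. The cell's steep dependence on ribosomal gene expression supplies the amplification.

That dependence also removes strong ribosomal guides during the twelve generations. Most translation genes would fail the entry rule in six replicates just as in three, and the pathway would seem uninvolved. Meanwhile, the ignored guides would carry the phenotype, which in this species is typically better survival.

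Change the analysis before adding cultures. For essential genes whose strong guides are lost, admit template-strand guides as partial loss-of-function alleles, labelled and never averaged with the other strand. Compare their log2(stressed/untreated) with the non-targeting guides, class by class, expecting ribosomal genes to shift upward. Because slow growers can look enriched simply through extra doublings in the untreated pool, spend the spare cultures on absolute survival counts.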